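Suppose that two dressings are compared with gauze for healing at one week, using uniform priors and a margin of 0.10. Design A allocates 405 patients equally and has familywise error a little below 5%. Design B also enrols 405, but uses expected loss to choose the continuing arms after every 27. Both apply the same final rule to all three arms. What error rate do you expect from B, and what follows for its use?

Model answer: Repeated interim looks might suggest repeated chances to claim success, but B makes its claim only once, at 405 patients. The important difference is that the amount of evidence on each option now depends on how that option first performs.

Sampling for the greatest expected gain neglects whatever already seems clear, whether good or bad. An estimate that is extreme by accident can therefore stay extreme. This is probably how such rules generate false positives, although the explanation is untested.

B first chooses with nine patients per arm. A fortunate dressing may be set aside and later declared effective, or an unfortunate gauze arm may make both dressings appear superior. Expect error higher than A's, and quite possibly above 5%. Its exact value requires simulation.

Thus matching the total and the final rule doesn't let B inherit A's error control. Before using B, simulate it with all healing rates equal, adding 27 patients at a time to the first stage until familywise error meets 5%. Verify power with that opening stage. A threshold for early stopping should be tuned only afterwards, with the result checked in about 5,000 new trials per scenario.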